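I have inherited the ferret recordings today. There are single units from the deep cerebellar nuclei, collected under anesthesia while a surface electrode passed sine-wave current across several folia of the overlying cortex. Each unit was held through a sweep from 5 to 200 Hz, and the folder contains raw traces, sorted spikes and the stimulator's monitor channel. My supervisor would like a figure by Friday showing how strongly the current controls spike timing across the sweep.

Above all, I need to measure locking on doubled phases as well as ordinary ones, for every unit at every frequency. That means PLV2 = |mean(exp(2iθ))| next to PLV1 = |mean(exp(iθ))|, where θ is the stimulus phase at each spike. Whichever is bigger decides whether the unit responds, against a cautious bar of 4.2/√N for N spikes.

My reason is the folding. Purkinje cells facing different ways are probably excited on opposite half-cycles, and a nuclear neuron receiving both groups could have two preferred phases 180° apart. Their vectors would cancel, and my figure could show a dip just where control is strongest. Even a 2:1 split would cost me two thirds of the ordinary phase-locking value.

I don't know whether ferret nuclei behave like this, so I'll look through all the phase histograms. Stimulus artifact could fake two peaks, so I'll also subtract a moving cycle-averaged template and check that spike shapes match across phases. Friday's figure will carry both curves, plus the share of responders whose PLV2 beats their PLV1.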